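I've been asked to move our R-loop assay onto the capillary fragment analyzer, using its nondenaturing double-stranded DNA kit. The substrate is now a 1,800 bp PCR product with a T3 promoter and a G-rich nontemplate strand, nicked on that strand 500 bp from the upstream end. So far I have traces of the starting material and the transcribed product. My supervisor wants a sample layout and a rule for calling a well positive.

My first thought was to call a well positive when RNase H suppresses S1 cutting. But the nick gives the displaced strand a free end, letting it peel off and fold. RNA covers the template until I digest it, and a folded flap may then leave that stretch bare. Changing the instrument doesn't alter this, so my rule should allow for a gain in cleavage.

First, I'll run a DNA folding prediction on the nontemplate sequence beyond the nick. Strong hairpins would make forks more plausible, though I have no threshold to apply.

Second, I'll verify nearly complete nicking on a denaturing gel. The amplicon is already linear, and its unequal arms should resolve.

Third, I need sixteen conditions: nicked or intact, transcribed or untranscribed, each given buffer, RNase H, S1 or both.

Fourth, I'll titrate S1 until it barely touches nicked, untranscribed DNA. Otherwise, cutting opposite the nick could mimic my upstream peak.

Fifth, and most important at the bench, both enzymes go in together. Gap lifetimes are unknown, and cleavage has only been shown with simultaneous digestion. If the plate workflow needs separate additions, I'll vary the delay and keep a simultaneous well. Cleanup comes afterward.

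Sixth, I'll set the size windows. The upstream peak belongs at 500 bp. For hybrids of about 100–200 nucleotides, the other product is 1,800 − 500 − hybrid length, a broad hump around 1,100–1,200 bp. A large parent peak should remain.

A positive call needs both features, appearing strongly only with nicking, transcription and both enzymes. I'll verify RNA removal separately by loss of the S9.6 supershift, since leftover structure needn't mean leftover hybrid.

The hairpin explanation is inferred, and the evidence covers one GC-skewed region in linear plasmids. I'll check my first plate against a native gel and remember that a negative well might simply contain flaps that reannealed.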